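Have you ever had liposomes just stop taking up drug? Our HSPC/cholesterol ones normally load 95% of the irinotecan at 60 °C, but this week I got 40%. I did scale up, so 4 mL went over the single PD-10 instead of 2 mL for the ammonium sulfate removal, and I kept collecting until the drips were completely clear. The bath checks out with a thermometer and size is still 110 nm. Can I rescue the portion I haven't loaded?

Yes, the unloaded portion should be recoverable. You almost certainly overloaded the PD-10, which takes at most 2.5 mL. Applying 4 mL and collecting the whole cloudy tail carries ammonium sulfate into the liposome fraction, weakening the gradient that drives loading. The ammonium sulfate inside should still be there, so removing the external salt should restore uptake.

- Equilibrate fresh PD-10 columns with about 25 mL each of your usual external buffer.
- Split the liposomes so each column gets no more than 2 mL, let that run in, and add buffer to bring the applied volume to 2.5 mL. Discard this flow-through.
- Elute with about 3 mL and stop, even if the drips are still hazy. The standard 3.5 mL recovers slightly more lipid but risks more salt.
- Recheck the lipid concentration, since two passes dilute it, and test a small aliquot at your normal drug-to-lipid ratio and 60 °C before committing the rest.

If your external buffer is low in salt, such as sucrose, conductivity close to that of fresh buffer is a quick check on the exchange. In saline, use an ammonium assay or rely on the test load. If loading improves but remains short of 95%, dialyse overnight in the cold against isotonic buffer, using at least 100 volumes and two or three changes. Dialysis is also the easier route for larger batches.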